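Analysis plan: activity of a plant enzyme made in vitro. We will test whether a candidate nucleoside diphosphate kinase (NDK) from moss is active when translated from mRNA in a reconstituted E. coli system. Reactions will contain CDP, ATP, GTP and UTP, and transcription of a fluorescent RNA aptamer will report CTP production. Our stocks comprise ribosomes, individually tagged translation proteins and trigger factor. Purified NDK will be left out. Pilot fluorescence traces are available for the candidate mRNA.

We will exclude trigger factor and clean the remaining components before attributing any fluorescence to the moss gene. The reporter cannot distinguish plant NDK from bacterial NDK, and withholding the purified enzyme leaves whatever accompanies the other stocks. Trigger factor can stay heavily contaminated after stringent purification, and translation proceeds without it. It will be restored only if the moss protein needs it and the batch tests clean.

Other tagged proteins, including the polymerase, will pass through two successive affinity columns with high salt and nonionic detergent washes. Ribosomes will be washed twice with 0.33 M KCl and 1% Triton X-100 and returned to low-salt buffer.

Support for these conditions is limited to one laboratory's material. We will therefore test each stock before and after treatment, at twice its working concentration, with 2.5 mM ADP and 1.25 mM CTP for two hours at 37°C. ATP formed without CTP will be subtracted.

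The primary outcome is fluorescence gained over reactions lacking mRNA. Because cleaning can reduce protein synthesis, a negative result will count as inconclusive unless a known active NDK mRNA responds.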